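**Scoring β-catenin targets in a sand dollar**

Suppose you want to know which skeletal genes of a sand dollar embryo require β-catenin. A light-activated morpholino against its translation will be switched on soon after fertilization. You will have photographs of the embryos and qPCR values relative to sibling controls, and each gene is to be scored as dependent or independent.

Scoring every unchanged gene as independent could discard real targets. In the urchin *Paracentrotus lividus*, activation 20 minutes after fertilization animalizes most embryos yet leaves roughly normal amounts of skeletogenic transcripts, which a block before fertilization abolishes. Whether sand dollars behave likewise is not established, so check directly.

**Fix:** Inject unfertilized eggs with plain morpholino and compare them with your light-activated group and controls. Confirm that skeletogenic and endoderm markers, such as *tbr* and *foxA*, disappear. Score genes lost under this block as dependent, and reserve "independent" for those whose abundance and in situ pattern both survive it.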